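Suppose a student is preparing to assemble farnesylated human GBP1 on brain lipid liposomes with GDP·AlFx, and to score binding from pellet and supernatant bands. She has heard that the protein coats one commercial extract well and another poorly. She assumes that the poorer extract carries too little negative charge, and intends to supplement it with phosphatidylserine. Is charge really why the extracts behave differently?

A simple lack of negative charge does not explain the difference. GBP1 coats Avanti porcine brain polar lipid (BPL) but mainly forms free polymers in the presence of Sigma bovine Folch fraction I, and supplementing Folch with 10% phosphatidylserine or 10% PI(4,5)P2 does not rescue binding. The actual reason is unsettled. Membrane fluidity, elasticity and the quality of a given extract are all candidates.

The practical choice does not depend on knowing the cause. Use BPL when stable coats are required. Adding 25% cholesterol to Folch also brings binding back, although it has not been shown to give continuous coats. Laboratories differ in what they find with these extracts, so include your own stocks in the first experiment. Pellet bands cannot judge between them, because the free polymers sediment whether or not liposomes are present. The products must be seen.

1. Prepare liposomes from BPL and from the lipid you had intended to use, and extrude each to 100 nm.
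2. In a buffer containing magnesium, combine 10 µM GBP1 with 0.5 mg/ml of each preparation. Set up a third reaction with protein alone.
3. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF to all three, and leave them at room temperature for 10–15 minutes.
4. Dilute each tenfold, stain it negatively and examine it by electron microscopy.
5. Score a layer about 30 nm thick that follows the vesicle's edge as a coat. Score discs about 60 nm in diameter, and their stacks, as free polymer.

When neither lipid bears coats, consult the protein-only grid. Polymers there show that the protein can assemble, so try fresh lipids, while a grid without them calls for checking farnesylation and activation. When the intended lipid bears coats, retain it. When only BPL does, the student should leave out the phosphatidylserine and work with BPL.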